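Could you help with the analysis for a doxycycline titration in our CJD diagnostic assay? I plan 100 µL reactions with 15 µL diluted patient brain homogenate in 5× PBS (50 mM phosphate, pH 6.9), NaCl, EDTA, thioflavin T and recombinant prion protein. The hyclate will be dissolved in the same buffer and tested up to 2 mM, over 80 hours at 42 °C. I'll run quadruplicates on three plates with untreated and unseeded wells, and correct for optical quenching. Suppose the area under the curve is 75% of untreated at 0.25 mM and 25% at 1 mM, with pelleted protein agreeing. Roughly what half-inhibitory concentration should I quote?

Doxycycline hyclate is a hydrochloride, so could it slow aggregation simply by acidifying the wells? It releases roughly one proton per molecule at pH 6.9, where 50 mM phosphate is close to its maximum buffering capacity. The pH should therefore fall by roughly 0.08 units at 2 mM and 0.04 at 1 mM, far too little to explain a 75% loss of signal. The pelleted protein also confirms that less aggregate formed.

Your two responses sit symmetrically around 50%, so on a logarithmic dose axis the midpoint is the geometric mean of 0.25 and 1 mM. Quote a half-inhibitory concentration of roughly 0.5 mM under these assay conditions.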